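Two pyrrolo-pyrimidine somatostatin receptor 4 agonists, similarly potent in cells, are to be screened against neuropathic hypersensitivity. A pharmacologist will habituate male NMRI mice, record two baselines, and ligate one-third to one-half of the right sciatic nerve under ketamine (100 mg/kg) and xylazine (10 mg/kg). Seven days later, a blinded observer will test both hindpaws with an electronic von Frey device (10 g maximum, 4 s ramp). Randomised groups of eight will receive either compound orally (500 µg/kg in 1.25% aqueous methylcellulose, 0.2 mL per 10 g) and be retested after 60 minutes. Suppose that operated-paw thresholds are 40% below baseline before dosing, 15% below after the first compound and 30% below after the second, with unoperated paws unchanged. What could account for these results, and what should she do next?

Let's follow the compound from the bottle. We have 500 µg/kg in 20 mL/kg, so the preparation contains 25 µg/mL and a 30 g mouse receives 15 µg. Some could settle or stay on the syringe, but explaining the gap would take a large loss of just one compound. In freshly mixed, viscous methylcellulose, that is unlikely.

Next we put it into the stomach, along with 0.6 mL of vehicle and some handling stress. Could those raise thresholds themselves? Methylcellulose is essentially unabsorbed, analgesia from brief handling should largely fade within an hour, and the unoperated paws haven't changed. Both groups also receive the same gavage, so it cannot readily explain recoveries of 25 versus 10 percentage points. Without a vehicle group we can't be sure of the smaller recovery, but even if all ten points were nonspecific, the first compound would keep fifteen.

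Now the molecule must dissolve, cross the gut, survive the liver, remain partly unbound in plasma and reach receptors on sensory neurons or beyond the blood-brain barrier. It may become an active or inactive metabolite, or peak before or after our single reading. Related compounds can easily differ severalfold here, which is enough to explain our gap and invisible in a cell assay. At the receptor, similar potency also allows different maximal effects. Finally we measure a withdrawal, and the unchanged opposite paw argues against sedation or motor impairment.

So we read this as real relief by the first compound, reversing about 60% of the hypersensitivity, against about 25% for the second at this dose and time. Better exposure at the target is the likeliest explanation. She should advance the first, run vehicle-controlled dose-response and time-course comparisons, and measure unbound plasma and brain concentrations of both. If exposures match, she should examine signalling efficacy and active metabolites, using receptor knockout mice to confirm the target.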